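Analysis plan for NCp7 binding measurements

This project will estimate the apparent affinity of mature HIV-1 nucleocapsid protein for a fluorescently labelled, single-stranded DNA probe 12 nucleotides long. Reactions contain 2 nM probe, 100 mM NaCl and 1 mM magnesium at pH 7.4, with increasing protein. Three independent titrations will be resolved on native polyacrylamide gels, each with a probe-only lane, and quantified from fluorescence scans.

Binding will be scored by conventional retardation. NCp7 can make DNA run ahead of its free form when the substrate is a dilute single-stranded circle thousands of nucleotides long, because bridging distant segments shrinks the coil. A 12-nucleotide probe has no such coil to collapse. Added mass and charge neutralization should therefore slow it, and no compaction analysis is needed.

After background subtraction, we will integrate the free band and the retarded complex in each lane. Fraction bound will be calculated as shifted signal divided by the sum of shifted and free signal.

We will fit each titration to f = fmax × P / (Kd + P), where f is fraction bound, fmax is its plateau and P is protein concentration. If the fitted Kd is not well above the 2 nM probe concentration, we will use the quadratic binding equation to allow for protein depletion. We will inspect the residuals and report the mean and spread of the three estimates. The affinity will be described as apparent, since complexes can dissociate during electrophoresis.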